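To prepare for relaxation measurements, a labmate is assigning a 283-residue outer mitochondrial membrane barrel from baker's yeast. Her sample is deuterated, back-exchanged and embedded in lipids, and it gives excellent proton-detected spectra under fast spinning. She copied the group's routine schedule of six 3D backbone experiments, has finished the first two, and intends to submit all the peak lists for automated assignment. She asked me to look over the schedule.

The routine schedule links residues by matching carbons, which can assign as little as a quarter of such a large barrel, probably because overlapping amides hide which carbons share a residue. I advised adding one full pair immediately. With adequate signal, she should take the 4Ds (H)COCANH and (H)(CO)CACONH, which tie CO to CA. Otherwise, the 3Ds (H)N(CA)(CO)NH and (H)N(CO)(CA)NH connect neighboring nitrogens directly. Either might double her coverage, with little benefit beyond that. Experience here is limited, so she should rerun the assignment with spectra withheld to see where coverage plateaus.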